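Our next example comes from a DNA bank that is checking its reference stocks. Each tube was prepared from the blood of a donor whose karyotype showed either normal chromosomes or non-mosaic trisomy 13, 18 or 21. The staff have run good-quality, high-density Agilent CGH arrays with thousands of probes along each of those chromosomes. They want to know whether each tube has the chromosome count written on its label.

Most of you would choose a stringent ADM-2 threshold, perhaps 8, ignore the little calls and look for a gain along the chromosome. Here you would be right.

Think about when stringency hurts. The score depends on the size of the shift multiplied by the square root of the probe count. If you are hunting a variant covered by two or three probes, it may only just pass 6, and tightening throws it away while broad, faint artifacts remain. That is when you call loosely and then judge the heights of individual probes.

But what is the smallest event this bank cares about? It is an entire chromosome. Thousands of probes move together towards +0.58, and the score will be far beyond either threshold. No short variant bears on the answer.

So run the stringent analysis. Check on the plot that the gain extends across the covered length of the chromosome at roughly the expected height, compare it with the label, and retest any tube that disagrees.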